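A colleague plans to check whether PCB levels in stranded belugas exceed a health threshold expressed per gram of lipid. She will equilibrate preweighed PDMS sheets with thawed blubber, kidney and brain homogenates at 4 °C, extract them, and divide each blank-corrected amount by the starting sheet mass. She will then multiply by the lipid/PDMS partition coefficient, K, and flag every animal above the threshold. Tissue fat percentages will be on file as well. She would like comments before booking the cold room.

This plan could flag animals wrongly, because sheets absorb PCB-carrying lipid. If K is 23, a 1% gain of equilibrated lipid inflates results by 23%. Fat percentages won't fix this, since brain gives about half the gain of the leaner kidney.

She should reweigh every sheet after wiping, rinsing and drying. Triplicates and blanks for each organ must show gains above weighing noise that match blank-subtracted extractable lipid. The first correction worth attempting divides each result by 1 + Kf, where f is that sheet's fractional gain. She should flag animals only after checking and correcting.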